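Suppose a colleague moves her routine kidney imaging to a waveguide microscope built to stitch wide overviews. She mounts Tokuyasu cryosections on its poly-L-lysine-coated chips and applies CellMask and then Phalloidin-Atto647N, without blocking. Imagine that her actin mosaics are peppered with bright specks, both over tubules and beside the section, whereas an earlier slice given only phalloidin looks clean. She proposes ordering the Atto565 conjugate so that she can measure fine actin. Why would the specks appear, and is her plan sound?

Her specks match the surface spots that phalloidin and CellMask can produce together on coated waveguides, where deposits receive the strongest excitation. Why they form is unknown. Direct interaction, trapping of phalloidin by adsorbed dye, and bleed-through from dye aggregates are all possible. A CellMask-only section imaged in the actin channel would test the last of these. The new conjugate is no remedy, since Atto565 gives spots too, and deleting specks over tubules could erase real puncta. She should keep the mosaics for large anatomy and measure fine actin on sections stained without CellMask.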